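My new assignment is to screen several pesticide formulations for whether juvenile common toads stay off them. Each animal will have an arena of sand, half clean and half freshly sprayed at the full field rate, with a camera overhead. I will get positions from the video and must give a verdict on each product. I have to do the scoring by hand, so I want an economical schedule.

The natural first try is to let each toad settle for 15 minutes and then track it closely for an hour. That would make avoided products look neutral. Toads spend roughly half of the first hour on formulations that, over 24 hours, they typically occupy for a quarter of the time or less. Even a tight confidence interval from that hour would put no limit on later avoidance.

Perhaps they need longer to settle and sample both sides, or perhaps the night matters. That is unsettled, but a whole day covers both. So I should save labour by scoring fewer frames.

First I'll run untreated arenas to check for side bias. Arenas of 20 cm will do, with a 2.5 cm boundary strip left out of the scoring.

Next I'll record each toad for about 24 hours, using infrared in the dark, and note its position every 15 minutes. That makes 96 frames per animal. Either this or hourly scoring gives a group mean within about one percentage point of continuous tracking, though a borderline effect can lose significance.

For each toad, occupancy is 100 × treated time / (treated time + clean time), with frame counts standing in for time. I'll compare those values with 50% by Wilcoxon signed-rank test and control the false discovery rate across formulations.

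Some products may show no avoidance even then. But individuals vary so much that a group spending only a third of the day on the spray can miss significance. I'd follow up a trend like that, trying more animals first.

If I later want shorter sessions, I'll need a 24-hour pilot with a product I expect to be avoided, comparing each toad's short window with its own day. Similar avoidance would support that window for that product and setup. For this screen, I'm booking the cameras around the clock.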